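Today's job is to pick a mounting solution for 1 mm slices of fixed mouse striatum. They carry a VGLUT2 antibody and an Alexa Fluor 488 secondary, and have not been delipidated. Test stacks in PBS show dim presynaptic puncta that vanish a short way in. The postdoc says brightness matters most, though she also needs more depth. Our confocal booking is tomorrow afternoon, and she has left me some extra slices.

Which dye is it? That is my first question, and Alexa Fluor 488 puts us among the xanthenes, which lose brightness in iodinated contrast agents. I nearly wrote down RIMS, but that would be the wrong default here. It is loaded with Histodenz, which is iohexol, and signal falls as iohexol goes up.

OPTIClear has less than half as much and gets the rest of its refractive index from other solutes. I'll make it today from 3.2 g iohexol, 2.05 mL 2,2'-thiodiethanol and 2.0 g N-methylglucamine, dissolved in a little water, titrated to pH 7-8 with HCl and made up to 10 mL. Six hours before the booking, washed slices go into at least three volumes on a rocker at 37 °C. We'll mount in their bath solution and return them to PBS when finished.

I must warn her that it will still be dimmer than buffer at the surface, and that its benefit for synaptic puncta is not established. Today I'll image the extras before and after each medium without touching the settings, checking background-subtracted surface brightness and usable depth.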